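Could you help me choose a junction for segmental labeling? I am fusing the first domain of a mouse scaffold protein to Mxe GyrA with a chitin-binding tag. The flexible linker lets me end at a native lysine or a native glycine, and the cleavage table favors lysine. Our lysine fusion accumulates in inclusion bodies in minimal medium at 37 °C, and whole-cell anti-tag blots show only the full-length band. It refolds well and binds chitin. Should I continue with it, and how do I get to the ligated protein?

Your fusion reaches harvest full length, packed in inclusion bodies. An intein must fold to be active, and your blot shows no free intein. Cleavage tables can mislead when an active fusion hydrolyzes during growth, which can waste nearly half the material at a lysine junction and makes glycine a sensible default. You have no such loss to prevent, so follow the table and keep lysine.

1. Grow an unlabeled batch under your present conditions. There is no reason to cool the culture, which could reduce expression.

2. Wash, solubilize and refold the inclusion bodies by your established procedure, keeping thiols out of the refolding and binding buffers. Load the chitin promptly, because the intein becomes active once it folds.

3. Wash the column and add 200 mM MESNA in strongly buffered HEPES, pH 7.4. Leave it for at least 12 hours at room temperature, then elute.

4. Run the eluate and a sample of beads on a gel. Laboratories report mixed results with junction residues, so confirm that yours releases well. Verify the thioester by its mass, which should be 124 Da above that of the free acid.

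5. Check by mass that the partner fragment has a free N-terminal cysteine. If you have yet to make it, protease cleavage is a good way to expose that residue.

6. Try a small ligation with both fragments as near 1 mM as solubility permits, and follow product formation by gel. Save unreacted fragments for another round. If the scaffold is a homodimer, square the ligation efficiency to estimate the fraction with both chains complete.

7. Purify the product and test its binding activity, particularly if the junction cysteine is a substitution.

Use the recovery from this run to calculate the culture volume you need, then order isotope and repeat with the same lysine construct.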